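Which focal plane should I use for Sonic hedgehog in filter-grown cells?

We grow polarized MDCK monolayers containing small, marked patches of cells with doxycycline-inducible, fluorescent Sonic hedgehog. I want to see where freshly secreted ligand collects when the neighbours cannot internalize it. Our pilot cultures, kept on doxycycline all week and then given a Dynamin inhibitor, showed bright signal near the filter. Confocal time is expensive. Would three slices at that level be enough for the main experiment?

Start expression and the block together, then image the entire depth of the monolayer. Your pilot already contained days of protein, so its basal signal could reflect redistributed old ligand or a larger total dose.

In fly wing discs, constitutively expressed Hedgehog collects on basal membranes after a block. Hedgehog induced with the block instead forms apically biased puncta without that buildup. If your cells behave similarly, three basal slices would miss much of the new ligand.

1. Grow cells without doxycycline, then add it together with the inhibitor. Include uninduced, unblocked and continuously induced cultures. A drug also reaches the producers, so confirm that they still secrete ligand.
2. Fix promptly at several times the cells tolerate, keeping the inhibitor present until fixation.
3. Collect slices about 0.5 µm apart, from the filter to above the apical surface. Choose display planes from XZ views.
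4. Set intensity and volume thresholds so that few particles survive in uninduced cultures. Try a minimum volume of 0.03 µm³. Avoid counting particles where the signal is continuous.
5. Measure each particle's shortest three-dimensional distance to a marked patch. Divide binned counts by each culture's total before averaging, and compare per-culture medians, 90th percentiles and fractions near the source.
6. Score particles against cortical phalloidin and, if detectable, Patched in orthogonal views, since puncta need not be endosomes. An effective block should leave nearly all of them at the surface.

If continuous basal labelling appears in freshly induced cultures, check for expression before doxycycline was added.

The apical bias is a qualitative observation from flies, so let your own comparison of fresh and continuous induction decide what holds in MDCK cells. Either way, the images will show where ligand accumulates without establishing how it got there.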